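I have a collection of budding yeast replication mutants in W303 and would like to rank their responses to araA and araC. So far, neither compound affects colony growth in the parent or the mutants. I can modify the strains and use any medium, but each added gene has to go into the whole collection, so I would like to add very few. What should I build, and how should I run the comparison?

Build one construct expressing human adenosine kinase (ADK) and human deoxycytidine kinase (DCK). On the medium below, yeast takes up enough of both drugs but is poor at attaching the first phosphate. The familiar design of a transporter plus one kinase would spend a gene on unnecessary transport and could leave araA weakly activated. DCK is relatively poor on araA, and the native adenosine kinase gives no useful sensitivity.

1. Place ADK between the TEF1 promoter and CYC1 terminator, and DCK between the ADH1 promoter and terminator. Integrate the construct at LEU2 throughout the collection.
2. Prepare defined medium without thiamine, adenine, uracil and leucine. Repair ade2 and ura3 where present, since the LEU2 construct supplies neither function. Omitting thiamine may derepress native transporters. That explanation is unproven, but keep the omission.
3. Titrate the drugs separately on the engineered parent, a kinase-free control and an engineered Pol δ proofreading mutant. Spot threefold dilutions and record growth for five days.
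4. Begin near 10–20 μM. This range comes from strains that also carry the transporter hENT1 and thymidine kinase, so adjust it until the parent grows and the Pol δ control is inhibited. Test the collection at that dose, remembering that Pol ε proofreading mutants tend to need more drug.
5. Blot every strain for ADK and DCK, because extra kinase can masquerade as a replication defect.
6. Run gemcitabine as a specificity control. It should affect proofreading mutants and their parent similarly.

The pair suffices in W303, but assigning araA to ADK and araC to DCK rests on known substrate preferences. Single-kinase strains would tell you whether each is essential. Do not assume that uptake is adequate in rich medium or for other analogues. Add hENT1 if responses remain weak despite confirmed expression, or hENT1 plus thymidine kinase if you also want BrdU or EdU labelling.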